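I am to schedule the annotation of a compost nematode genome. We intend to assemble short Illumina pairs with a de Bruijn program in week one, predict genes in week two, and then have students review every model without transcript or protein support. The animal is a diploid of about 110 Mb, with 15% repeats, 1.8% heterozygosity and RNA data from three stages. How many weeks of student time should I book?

The workload rests on an automated inventory, made from material in which every entry comes in two spellings. If the spellings aren't reconciled, the inventory fills with partial repeats, and every later stage pays to process them.

Our spellings are alleles, which probably become separate short contigs when an assembly shatters. The gene predictor will then offer broken, redundant models, and the unsupported pile can be several times its proper size. The students could spend a term on artifacts, with some true genes never reaching them. I can't give a number until the assembly has been vetted.

The failure to exclude is a draft that has grown by something like half through short duplicates while losing real sequence. It can lie one parameter value away from a good draft, so week one must cover several adjacent settings, plus k-mer estimates of size and heterozygosity. Week two now goes to mapping the reads back, removing duplicate reads, and measuring depth and SNPs per base. I'll reject overlong drafts that fall short on both, and mark regions that exceed both as possible collapses. Low BUSCO duplication won't excuse a draft, since broken copies may score as fragmented or missing. Then I'll predict genes on a contiguous draft that passes, and book the students from its count.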